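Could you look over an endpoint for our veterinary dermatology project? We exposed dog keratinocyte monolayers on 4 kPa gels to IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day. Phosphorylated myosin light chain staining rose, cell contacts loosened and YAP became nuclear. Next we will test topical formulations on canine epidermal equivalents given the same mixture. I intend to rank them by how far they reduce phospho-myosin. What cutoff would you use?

Hold off on a cutoff until you know which way inflamed tissue moves. In human keratinocytes, this mixture raises phosphorylated myosin light chain in monolayers, soft gels included, yet can lower it in layered epidermis within a day. Your ranking could therefore reward formulations that deepen the defect. The human evidence is narrow, so check the direction in dog tissue.

1. Run vehicle and cytokine pilots on independently grown equivalents, with monolayers alongside. Verify stimulation through IL-8 induction and the monolayer increase.
2. Locate the Ser19 and Thr18/Ser19 phosphorylated forms in vehicle sections. If the latter outlines the upper cells, predict a loss, since these cytokines impair their junctions and differentiation.
3. At 24 hours, divide treated by vehicle mean epidermal intensity, subtracting background first. Inspect each layer for broken outlines.
4. Define rescue as a return toward unstimulated tissue in both intensity and pattern, and set the cutoff from pilot variability.

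Keep loosened contacts and nuclear YAP as separate endpoints. Both can appear whether myosin phosphorylation rises or falls.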